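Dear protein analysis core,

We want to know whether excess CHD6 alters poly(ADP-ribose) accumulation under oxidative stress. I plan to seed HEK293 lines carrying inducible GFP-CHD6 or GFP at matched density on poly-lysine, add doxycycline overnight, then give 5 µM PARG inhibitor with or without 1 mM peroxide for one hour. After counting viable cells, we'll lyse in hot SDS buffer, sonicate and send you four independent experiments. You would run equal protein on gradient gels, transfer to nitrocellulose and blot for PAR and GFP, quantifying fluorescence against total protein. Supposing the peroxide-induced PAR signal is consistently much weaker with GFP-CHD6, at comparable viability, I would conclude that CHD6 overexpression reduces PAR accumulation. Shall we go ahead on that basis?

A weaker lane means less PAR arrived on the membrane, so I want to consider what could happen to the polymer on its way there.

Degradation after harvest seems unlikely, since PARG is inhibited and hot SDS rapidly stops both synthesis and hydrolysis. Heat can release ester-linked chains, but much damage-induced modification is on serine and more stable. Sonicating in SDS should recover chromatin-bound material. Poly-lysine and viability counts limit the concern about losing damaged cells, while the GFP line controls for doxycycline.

Very large conjugates can transfer poorly, but both lines go through the same gradient gels and transfer. For that to explain a much weaker signal, most of the polymer would have to move into unrecovered material in one line only. Nothing here suggests this, and such a shift would probably leave signal piled towards the top of the lane, which we will see when quantifying the whole smear.

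Could overexpression itself mislead us? Excess CHD6 might change how cells handle oxidative damage, so that less PAR is made, and a PARG inhibitor cannot preserve polymer that never formed. That would be a real problem if we were immunoprecipitating CHD6 and reading little associated PAR as a failure to bind. Here, however, we are blotting whole lysates and asking how much PAR accumulates. Reduced production would be the effect under study, and the claim does not depend on binding or on a particular mechanism.

I would go ahead as planned. The samples without peroxide establish induction, the GFP blot confirms expression, and total protein corrects loading. A consistently much weaker signal across the four experiments, at comparable viability, would support the conclusion that CHD6 overexpression reduces peroxide-induced PAR accumulation under these conditions.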